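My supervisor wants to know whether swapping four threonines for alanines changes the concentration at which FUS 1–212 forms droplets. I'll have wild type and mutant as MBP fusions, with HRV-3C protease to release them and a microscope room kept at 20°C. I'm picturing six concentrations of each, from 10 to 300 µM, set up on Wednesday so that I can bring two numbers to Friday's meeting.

The customary thing would be to score the chambers an hour or two after cleavage and count the clear ones as below threshold. The flaw is that this very domain can sit clear for about 10 hours before droplets show up at around 12. I could end up with two inflated numbers, or mistake a difference in speed for a difference in threshold. Slow nucleation is probably behind the wait.

So Wednesday has to be an overnight run. I'll concentrate both fusions uncut in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA, then make the dilutions. Each gets 1 µM protease and goes directly into a chamber that I seal, since drying would raise the concentration. A leftover aliquot will do for checking digestion at 30 minutes.

Even if one protein clouds sooner, both must be scored at the same age. I'll add protease at 7:30 on Wednesday evening, book the microscope for 7:30 on Thursday morning, and title Friday's slide "Apparent thresholds after 12 hours at 20°C."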